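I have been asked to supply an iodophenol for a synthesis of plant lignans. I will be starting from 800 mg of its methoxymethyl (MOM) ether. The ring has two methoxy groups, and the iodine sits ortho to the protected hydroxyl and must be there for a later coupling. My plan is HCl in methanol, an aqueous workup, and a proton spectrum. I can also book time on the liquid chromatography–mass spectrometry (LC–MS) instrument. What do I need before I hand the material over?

If I called the product pure from its splitting pattern alone, I could be passing off a chlorophenol as the iodophenol. In an electron-rich bromoaminocatechol ether with bromine para to the protected hydroxyl and ortho to a dialkylamino group, methanolic HCl swaps some bromine for hydrogen and some for chlorine, and the chloride splits just like the bromide. Whether my iodide behaves that way is unsettled. If it does, I would lose the coupling site in part of my batch, so I will test first.

1. I will put a few milligrams through the exact HCl treatment and workup I have planned.
2. I will run the crude product and the starting material by LC–MS and see whether deprotection is complete.
3. I will calculate the ion of the deprotected iodophenol, 44 mass units below the corresponding MOM ether ion, and measure from there.
4. I will look 126 lower for hydrogen in place of iodine, and 92 lower for the chloride, which shows a 3:1 isotope pair two units apart.
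5. If the reaction is complete and neither has formed, I will keep HCl. If either has formed, I will try milder conditions or another protecting group and repeat the test. HBr made from acetyl bromide solves the problem for that aminocatechol bromide, but I cannot count on it for an iodide.

Suppose my benchmate asks, "Why would the halogen come off at all, and does your plan rest on knowing?"

The likely explanation for the bromide is that acid reverses the bromination, and the released halogen combines with chloride to chlorinate the ring. That is an inference, and my plan does not depend on it, because the masses reveal the side products however they arise. I will run the small sample and hold back the rest until I have read it.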